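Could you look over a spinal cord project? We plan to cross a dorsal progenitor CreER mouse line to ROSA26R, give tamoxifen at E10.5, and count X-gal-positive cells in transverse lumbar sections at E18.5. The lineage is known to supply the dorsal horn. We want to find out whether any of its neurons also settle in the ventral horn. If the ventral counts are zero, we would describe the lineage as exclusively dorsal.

First establish that your pulse activates Cre in these progenitors before they produce any neurons that might move ventrally. Neurons that have already left the domain and switched off the driver escape labeling, so you could get a blue dorsal horn and a blank ventral horn even if both contain descendants. Such misleading blanks are known in the forebrain, and I would design against them in the cord too.

Compare E10.5 with pulses on the preceding days, as far back as the driver is expressed. Confirm the domain by Cre in situ hybridization, and include animals given no tamoxifen to exclude leak. Should recombination be weak throughout, see whether the allele retains a neomycin cassette, as excising it may help.

Then test the stain at E18.5. With suitable drivers ROSA26R labels most adult forebrain neurons, but reports of its completeness vary between laboratories. Label spare sections from several embryos and a Cre-negative littermate with antibodies to β-gal and NeuN, and examine both horns. Ventral double-positive cells that are absent from the control are neurons X-gal overlooked. If the dorsal horn labels poorly, try improving induction before going further. Good dorsal label cannot establish that the ventral horn receives nothing.

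Since "exclusively" rests on an absence, also breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. A small amount of qualitative forebrain evidence suggests that it shows neurons ROSA26R misses. It does not show progenitors, so retain your original cross for those. Use the same tamoxifen treatment, harvest age and lumbar levels. Induction varies among embryos, so credit a difference to the reporter only when it repeats across animals and litters.

If either reporter consistently shows ventral neurons, include them in the lineage. If neither does, replace "exclusively dorsal" with "no ventral contribution detected with this driver, these pulse times and these reporters."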